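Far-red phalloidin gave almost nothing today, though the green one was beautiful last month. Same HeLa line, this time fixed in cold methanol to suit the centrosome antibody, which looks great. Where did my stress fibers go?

The methanol is almost certainly responsible. It disrupts the native F-actin structure that phalloidin needs, so your green conjugate would have failed too, and refixing those coverslips won't restore binding.

Next time, use 4% methanol-free formaldehyde for 10 minutes, followed by 0.1% Triton X-100 for 5 minutes, and add phalloidin with the secondary. Try your centrosome antibody under those conditions, since some work perfectly well. If it's weak, a 30 second extraction with 0.1% Triton in warm PHEM buffer before fixing can improve contrast, or you can switch to a pericentrin antibody that tolerates formaldehyde.

If you need this particular antibody and it insists on methanol, use a methanol-compatible beta-actin antibody. The fibers will be less crisp, but it should also rescue any spare coverslips you've already fixed.

Include one formaldehyde-fixed coverslip with the green phalloidin to check the far-red stock against, and image within a day or so, since far-red phalloidin staining often fades faster in storage.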